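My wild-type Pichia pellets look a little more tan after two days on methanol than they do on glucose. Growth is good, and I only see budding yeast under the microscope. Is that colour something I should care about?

No, a slightly tan pellet is normal after two days on methanol. The cells fill with peroxisomes containing alcohol oxidase, a flavoprotein, and catalase, a haem protein, so they often look darker than cream-coloured glucose cultures. With good growth and only budding yeast under the microscope, you can carry on as planned.

I'd only look further if the pellet turned distinctly pink or the colour came with stalled growth or a foul smell. In that case, streak on YPD and check for mixed colonies after two or three days at 30°C.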